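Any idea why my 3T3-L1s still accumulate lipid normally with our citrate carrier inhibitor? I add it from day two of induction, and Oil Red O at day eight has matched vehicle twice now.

Most likely the cells are working around the block, although you first need evidence that the inhibitor is working. They can make cytosolic acetyl-CoA from acetate through ACSS2, make citrate in the cytosol from glutamine through IDH1, and take fatty acids directly from serum. Oil Red O reports total neutral lipid, so it can look normal even when synthesis from glucose has fallen. Delipidated serum limits the fatty acid supply, while dialysed serum removes most of the acetate.

The next possibility is too little active drug. Benzenetricarboxylate enters cells poorly and is generally used at millimolar concentrations, while more hydrophobic inhibitors such as CTPI-2 can lose potency in serum. Run a dose range with a viability check and replace the drug daily.

Timing could also matter. If you expect an effect on differentiation through histone acetylation, starting on day two misses clonal expansion and much of the early chromatin remodelling, so add a day zero arm. Staining at day eight can also hide a delay, so include day five, elute the dye in isopropanol, read it near 500 nm and normalise to cell number.

The quickest way to separate bypass from failed inhibition is to give uniformly labelled 13C-glucose for 24 hours around day five and measure palmitate labelling. Lower labelling with unchanged total lipid means the drug works and the cells compensate. Unchanged labelling points towards the dose or compound.

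Without mass spectrometry, run one plate comparing vehicle and inhibitor in normal and delipidated serum, with and without an ACSS2 inhibitor. An effect that appears only when one supply is removed identifies the likely bypass. Include a fatty acid synthase inhibitor to show that your stain can detect reduced synthesis.

If it's still ambiguous, knock down Slc25a1 before induction and confirm the loss by western. Normal lipid after a good knockdown would suggest that the carrier is simply not limiting for lipid storage in your conditions.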